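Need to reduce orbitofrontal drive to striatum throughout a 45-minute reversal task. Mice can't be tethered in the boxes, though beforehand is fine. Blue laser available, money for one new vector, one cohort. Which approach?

I'd put AAV-CaMKIIα-hM4Di-mCherry into orbitofrontal cortex bilaterally, about 300 nL per side, with guide cannulas over the striatal target. Allow six weeks, then infuse CNO (commonly 300 nL of 1 mM per side) 10 to 15 minutes before testing. That should suppress those terminals throughout the task, untethered.

Counterbalance CNO and vehicle across reversals, habituate with mock infusions, and reserve a few virus-free mice for CNO controls.

If cannulas are impractical, give deschloroclozapine at 0.1 mg/kg intraperitoneally 15 minutes beforehand, accepting that it affects all orbitofrontal outputs. This also rescues mice with blocked cannulas.

Optogenetic depression beforehand would use your laser. For dorsomedial striatum, try Chronos in orbitofrontal cortex at 60 Hz for five minutes, since the 5 Hz slice protocol may do nothing in awake mice. Results vary between preparations and movement can slow afterward, so I wouldn't stake a single cohort on it without tracking speed and recording that the depression lasts 45 minutes.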